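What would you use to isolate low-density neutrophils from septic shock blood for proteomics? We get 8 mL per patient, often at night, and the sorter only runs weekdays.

I'd use a density gradient followed by CD14 depletion and CD66b magnetic selection, done on arrival, and freeze washed pellets for batch processing. It takes under three hours and on-call staff can learn it. Use it for every patient, because sorting only the weekday samples would build a method difference into your proteomes.

Collect into EDTA and aim to start within an hour, recording the delay, since standing blood generates extra low-density neutrophils. Dilute 1:1 with PBS, layer over 1.077 g/mL Ficoll, and spin at 400 g for 30 minutes at room temperature with the brake off. Wash the interface, then label and select in cold PBS with 2 mM EDTA and 0.5% BSA. Deplete CD14-positive cells first, because in sepsis CD66b beads can also capture CD66b-low monocytic cells. A second CD66b column improves purity at some cost in yield. Don't skip the gradient, as whole-blood kits also recover normal-density neutrophils.

Count the cells and stain a small aliquot for CD66b, CD15, CD14, CD16, CD10 and Siglec-8 with a fixable viability dye, then fix it for later acquisition. Aim for at least 90 to 95% CD66b-high CD14-negative cells, and record the immature CD10-negative fraction, which may explain much of the variation between patients.

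Wash the rest three times in protein-free PBS so albumin doesn't swamp the spectra, snap-freeze in low-binding tubes, and store at -80°C. Yields vary widely, but 100,000 to 200,000 cells is usually enough for a low-input workflow. Neutrophil proteases act quickly on thawing, so add hot 5% SDS buffer directly to the frozen pellet and heat at 95°C for ten minutes before S-Trap or SP3 cleanup. Pilot this with your facility on two or three samples. The extent of monocytic carryover is uncertain, so compare composition and yield with and without depletion in that pilot.

If nobody can run columns overnight, column-free magnetic selection from the interface is simpler. If nobody can process at all, restrict recruitment to staffed hours, because neutrophils tolerate neither overnight storage nor cryopreservation well. When time allows, also purify neutrophils from the red cell pellet with the same beads, giving each patient a paired normal-density comparator.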